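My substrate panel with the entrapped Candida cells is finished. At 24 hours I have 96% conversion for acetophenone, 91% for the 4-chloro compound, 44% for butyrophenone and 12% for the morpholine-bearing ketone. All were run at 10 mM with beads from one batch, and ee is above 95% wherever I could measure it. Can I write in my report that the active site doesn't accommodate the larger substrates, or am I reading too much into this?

That's more than the data show. Whole-cell conversion also reflects solubility, uptake, diffusion through the beads and toxicity, and several reductases may contribute. The morpholine compound differs in polarity and basicity as well as size.

You could write: "Conversion at 24 hours was lower for the bulkier ketones, consistent with steric limitations, although effects of transport, solubility, toxicity and bead composition cannot be excluded." Say which substrates have measured ee values, too.

If you have a spare day, compare initial rates in a cell-free extract with excess NADH or NADPH. If the gap closes, access to the enzyme was probably limiting. If it persists, you have a better case for enzyme preference.

If yours is C. parapsilosis in calcium alginate with isopropanol, also try the slow pair in fresh zinc-gelled beads, which may take sluggish ketones further.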